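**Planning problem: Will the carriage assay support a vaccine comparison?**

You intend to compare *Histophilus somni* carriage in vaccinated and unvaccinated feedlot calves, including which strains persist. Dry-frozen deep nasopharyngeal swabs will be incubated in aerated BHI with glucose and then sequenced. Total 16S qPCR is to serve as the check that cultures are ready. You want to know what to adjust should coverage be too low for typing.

**Suspect first:** The harvest may be early. Total 16S plateaus by 10 h, when sequencing already sorts positives from negatives reasonably well. However, at least some culture-positive swabs go on gaining *H. somni* DNA until roughly 14 h, with typical coverage reaching triple the earlier depth or more.

**Correction:** Thaw briefly, immerse the head in 14 mL BHI containing 1% glucose, and close with an air-permeable seal. Stir vigorously at 35°C for 14 h.

**Verification:** Starting load might alter the timing. Run three or four of your known positives and a negative, pelleting 1 mL at 0, 8, 10, 12, 14 and 16 h. Measure *H. somni* copies per mL by specific qPCR, and view the positives individually, as pooling with negatives can conceal a rise.

**If positives never exceed baseline:** Do not credit negative results to the vaccine. See whether fresh swabs or supplemented broth in 5% CO₂ help.

**If they climb:** Keep the broth, whatever the organism's pure-culture requirements, and harvest both groups at the verified peak.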